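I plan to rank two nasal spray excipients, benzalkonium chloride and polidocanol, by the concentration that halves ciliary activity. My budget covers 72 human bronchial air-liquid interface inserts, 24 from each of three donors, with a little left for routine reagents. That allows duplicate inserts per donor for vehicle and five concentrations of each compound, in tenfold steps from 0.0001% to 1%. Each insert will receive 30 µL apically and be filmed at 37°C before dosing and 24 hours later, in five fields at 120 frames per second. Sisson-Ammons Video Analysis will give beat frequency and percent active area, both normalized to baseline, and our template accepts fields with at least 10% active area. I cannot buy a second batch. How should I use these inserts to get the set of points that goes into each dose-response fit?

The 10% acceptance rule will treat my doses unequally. It will discard living fields whose cilia have nearly stopped, and I cannot assume that it will reject dead ones. Both compounds are detergents, so a day at 1% may destroy the epithelium. What would the camera see then? Loose cells and debris could still move, and area and frequency both come from changes in pixel brightness. A dead insert might give two plausible numbers and distort the ranking.

I need evidence of survival that does not come from the video, and it need not cost any inserts. I will keep the planned layout, save basolateral medium for LDH at 24 hours, film, and then wash each insert and measure resazurin reduction against its donor's vehicles. Viability below a provisional 50%, backed by high LDH, will mark an insert as cytotoxic, to be reported by dose and excluded from both fits.

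Every surviving insert contributes its active area, even below 10%, while frequency counts only where beating is visible. If too few doses survive to define a midpoint, I will compare the intervals where effects begin.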